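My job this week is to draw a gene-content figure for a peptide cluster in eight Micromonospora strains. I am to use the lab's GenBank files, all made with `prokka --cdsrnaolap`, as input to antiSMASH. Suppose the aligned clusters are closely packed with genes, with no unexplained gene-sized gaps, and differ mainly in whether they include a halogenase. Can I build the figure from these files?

What could make a gene vanish from these files while remaining in the genome? Prokka ordinarily rejects coding sequences that overlap predicted RNAs, including tRNAs on the opposite strand, and antiSMASH accepts the shortened list. With default annotations, I would go back to the FASTA for all eight strains and have antiSMASH find the genes.

These files, though, were made with `--cdsrnaolap`, which permits those overlaps. The rejection rule was off for every strain, so it cannot be behind any difference among them. The alignment gives me no other reason for concern. A halogenase overlooked in place would leave a long stretch of apparently empty DNA, and there is no such stretch to explain.

That leaves the ordinary work. I will group the proteins by similarity, check their order, and do my usual tblastn search before labelling the halogenase absent from a strain. The Prokka option goes in the methods. I will draw the figure from the existing GenBank files and keep their locus tags.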